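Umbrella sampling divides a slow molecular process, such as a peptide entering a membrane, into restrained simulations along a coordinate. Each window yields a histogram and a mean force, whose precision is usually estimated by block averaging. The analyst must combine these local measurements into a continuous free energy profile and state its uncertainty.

Gaussian process regression can combine both kinds of observation, provided its noise is chosen properly. Here, noise means everything the smooth model fails to explain, including kernel mismatch and numerical error. Even accurate sampling variances can therefore be too small. Fixing the noise at those values encourages a short length scale and a jagged, unreliable profile.

Estimate the noise as part of the fit. Construct the joint covariance of values and derivatives from a squared exponential kernel. Add one unknown variance to all histogram free energy diagonal entries and a second to all force entries, then marginalize the window offsets. Assign broad normal priors to the logarithms of the length scale, amplitude and both noise levels. Sample all four using the leave-one-out log predictive score plus log priors, and average the predictions, retaining variance within and between draws. Optimizing all four gives broadly similar profiles with somewhat narrower error bars.

The procedure has not been widely tested, and its uncertainties tend to be optimistic. Confirm that they grow when windows are removed or trajectories shortened, and investigate any length scale far below the window spacing.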